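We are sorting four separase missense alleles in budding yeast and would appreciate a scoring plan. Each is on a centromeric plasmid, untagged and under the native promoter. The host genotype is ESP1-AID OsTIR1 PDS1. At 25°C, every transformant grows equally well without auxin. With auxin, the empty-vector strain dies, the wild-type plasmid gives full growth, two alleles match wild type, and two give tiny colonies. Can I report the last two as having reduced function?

Yes, that is the appropriate reading. Growth can run opposite to separase activity when securin is partly depleted, because cells may then be sick from separase that is insufficiently restrained. Your degron is on separase itself, and securin is wild type. Auxin makes the cells depend on the plasmid for an essential enzyme, so this is ordinary complementation, as your vector and wild-type controls show.

Finish the experiment as follows.

1. Sequence each insert so that an unintended mutation cannot explain poor rescue.
2. Pick at least three independent transformants for each allele and for both controls. Grow them to exponential phase in medium that selects for the plasmid.
3. Bring the cultures to the same optical density and prepare tenfold serial dilutions.
4. Spot equal volumes onto selective plates containing your established auxin dose and onto matched solvent plates. Include wild-type ESP1 and empty vector on every plate, since auxin potency can vary between batches.
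5. Incubate at 25°C and photograph at fixed times, such as days two and three, before slower strains catch up.
6. Confirm that growth is still equal on solvent. On auxin, score growth like the wild-type control as full complementation, intermediate growth as partial function, and growth like the vector as no detectable complementation.
7. If you want to know why an allele rescues poorly, compare its protein level with plasmid-encoded wild type after auxin treatment. A shortage of protein and a defective protein can produce the same colony size.

If the pattern repeats, report the two alleles with tiny colonies as partial loss of function at 25°C. Describe the other two as complementing under these conditions, since full growth can conceal modest changes in either direction. The conclusion concerns their ability to support cell division, and a claim about catalytic rate would require biochemical measurements.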